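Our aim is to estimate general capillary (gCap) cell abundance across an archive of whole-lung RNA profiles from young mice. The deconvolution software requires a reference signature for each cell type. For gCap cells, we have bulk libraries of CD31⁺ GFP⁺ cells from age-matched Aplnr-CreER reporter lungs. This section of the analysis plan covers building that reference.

Such libraries pool whatever endothelium the driver labels: mostly gCap cells, plus arterial and venous cells that can share Gpihbp1. That minority is a few percent in sections and unmeasured in sorts. An unchecked signature could therefore count larger vessels as capillaries.

We will rebuild the reference from a candidate CD157⁻ Kit-high subfraction, provided that Slc6a2, Amigo2 and Gja5 are depleted relative to the original gate and Aplnr is retained. Otherwise, we will derive it from gCap cells identified by single-cell sequencing. Only then will we estimate abundance.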